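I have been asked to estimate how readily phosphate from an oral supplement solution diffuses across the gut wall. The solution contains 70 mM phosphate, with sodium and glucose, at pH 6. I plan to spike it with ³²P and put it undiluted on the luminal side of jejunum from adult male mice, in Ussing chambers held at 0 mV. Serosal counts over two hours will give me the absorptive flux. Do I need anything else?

I would need more if the donor held 2 mM phosphate. At that level this tissue passes more phosphate from lumen to serosa than the other way, so absorption alone overstates passive permeability, and I would have to reverse the gradient at 0 mV. But this solution goes on at 70 mM, where flux is far larger and about equal in the two directions. I can read its absorption as mostly passive. I will run the one direction as planned and divide flux per unit area by the donor concentration.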